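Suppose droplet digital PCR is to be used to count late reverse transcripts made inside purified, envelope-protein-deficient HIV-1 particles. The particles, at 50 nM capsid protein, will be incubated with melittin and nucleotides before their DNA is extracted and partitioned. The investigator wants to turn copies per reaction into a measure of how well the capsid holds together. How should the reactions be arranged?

A late DNA copy arises when nucleotides reach a core that remains functional long enough to make it. The count also includes any contaminating plasmid. Write it as C = B + S, where B is the background measured without dNTPs and S is new synthesis.

IP6 stabilizes the capsid, so its contribution appears in the ratio R = (C without IP6 − B)/(C with IP6 − B). An R near one means that added IP6 hardly matters.

Maximizing yield considers only the denominator. Yet below about 2.5 µg/mL melittin the numerator can also be substantial, possibly because remaining membrane protects the core or packaged IP6 stays inside. Precise droplet counting does nothing to restore the lost dependence.

It follows that both terms must be measured. Run 1, 2.5 and 10 µg/mL melittin with zero and 40 µM IP6, alongside melittin-free and dNTP-free controls. These particles at 10 µg/mL synthesize efficiently and are impaired without IP6. Start there, and accept a dose when its denominator is large and R is clearly below one.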